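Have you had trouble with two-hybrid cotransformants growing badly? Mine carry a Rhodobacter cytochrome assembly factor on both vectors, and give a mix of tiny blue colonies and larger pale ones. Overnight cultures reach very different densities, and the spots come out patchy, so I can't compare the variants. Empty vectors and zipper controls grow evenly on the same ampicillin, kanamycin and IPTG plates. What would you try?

My best bet is that the induced fusions are toxic, so I'd first take IPTG out of the transformation plates. The tiny blue colonies are probably expressing both proteins, while the large pale ones have reduced or lost expression. Those escapers take over cultures at different rates, giving uneven densities and patchy spots. Your healthy controls argue against the plates or strain.

Cotransform afresh onto LB with both antibiotics and 0.2 to 0.4% glucose, and grow at 30°C. Repression helps because an interaction makes cAMP, which drives still more fusion expression. Pick four to six typical colonies per pair, avoiding unusually large ones, and grow short starters with glucose. Wash, match them to an OD600 of about 0.5, and spot 3 µL on glucose-free X-gal plates with 0, 25, 100 and 500 µM IPTG. Use the lowest level that gives even growth and a clear signal.

Plasmid loss may be contributing, since ampicillin is quickly destroyed and the high-copy T18 construct is the bigger burden. Switch to 100 µg/mL carbenicillin. To tell loss from mutation, restreak a few pale colonies on fresh double-selection plates. Failure to grow suggests plasmid loss, while growth with an altered insert by digest or sequencing points to escape mutants.

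Alongside that, pair each fusion with the opposite empty vector. If one alone makes cells sick, move the tag to the other end, provided that end is cytoplasmic. Many cytochrome assembly factors are membrane proteins or face the periplasm, and both cyclase fragments must stay inside. If only the combination is sick, lower induction and growth at 25°C are the best options. Should that fail, move the T18 fusion to a lower-copy vector or test a soluble domain alone.

For comparing variants, use liquid β-galactosidase assays normalized to density, with wild type in every run, and check protein levels by blot. Record growth too, because a less toxic variant can easily look like a stronger interactor.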